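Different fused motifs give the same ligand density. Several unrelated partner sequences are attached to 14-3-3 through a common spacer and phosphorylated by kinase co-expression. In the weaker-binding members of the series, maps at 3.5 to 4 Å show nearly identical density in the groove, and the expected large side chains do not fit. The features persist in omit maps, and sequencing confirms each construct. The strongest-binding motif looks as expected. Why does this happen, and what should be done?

The likeliest explanation is that you're seeing the shared spacer in the groove. If it contains a serine or threonine that the kinase can modify, including one created at a cloning junction, it becomes a tethered competitor. A strong motif displaces it, while weak or poorly phosphorylated motifs lose. Persistence in omit maps argues against model bias, and sequencing says nothing about where the phosphate went.

Two other possibilities deserve a check.

- Another shared segment, such as a retained 14-3-3 tail or tag remnant, could be binding, in which case it should be trimmed.
- The intended motifs could be bound at low occupancy or with disordered flanks. At 3.5 to 4 Å, a phosphate and a few backbone residues look much alike, and sulfate or phosphate from the crystallisation solution can contribute. This is more plausible if the density is short and featureless, and calls for better data or different conditions.

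Start by translating each whole tail and looking for kinase sites, which for PKA usually have basic residues two or three positions upstream. Look downstream too, since a spacer serine just before a motif's arginines may be phosphorylated and bind backwards, though how often is unknown. Then get intact masses and phosphosite maps for one weak construct and the strong one. The most direct functional test is a weak construct with its intended phosphoacceptor changed to alanine, made with and without kinase. A spacer-only fusion could lack the arginines that the site needs. If the mutant becomes phosphorylated and then binds a fluorescent phosphopeptide poorly, another site is enough to block the groove.

In the maps, count residues along any connecting density from the conserved C-terminal tryptophan to the phosphate, checking symmetry mates too. A continuous path too short to reach the motif points to the spacer. You can also refine spacer and motif models in both directions against the same data, but small Rfree differences won't decide it at this resolution.

If the spacer is responsible, replace its phosphoacceptors with glycine or alanine, keeping the length and checking both junctions. Test one weak member alongside the strong one before remaking the series, and see whether its density changes. Confirm that the intended site is phosphorylated and that mutating it frees the groove. For motifs that still fail, co-crystallise unfused 14-3-3 with synthetic phosphopeptide at around 1 to 2 mM.

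Until then, don't deposit the weak structures as motif complexes, and treat binding measurements from those fusions as provisional.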